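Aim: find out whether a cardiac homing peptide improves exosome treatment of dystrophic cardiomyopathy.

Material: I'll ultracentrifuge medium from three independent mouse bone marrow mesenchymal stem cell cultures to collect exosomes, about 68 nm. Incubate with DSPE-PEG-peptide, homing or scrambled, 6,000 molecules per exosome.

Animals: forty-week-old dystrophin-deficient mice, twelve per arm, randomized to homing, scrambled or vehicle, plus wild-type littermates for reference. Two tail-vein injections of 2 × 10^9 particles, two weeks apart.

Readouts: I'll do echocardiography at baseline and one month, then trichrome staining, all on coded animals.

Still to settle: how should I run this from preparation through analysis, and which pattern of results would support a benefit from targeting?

Decision: a targeting benefit is supported if the homing arm has better cardiac function at one month than the scrambled arm, ideally with less fibrosis. If both beat vehicle by a similar amount, that supports an exosome effect with no demonstrated gain from targeting.

Preparation: split each culture's exosomes in two and label the halves in parallel. Remove free conjugate by size exclusion, then measure size, peptide loading and particle count. Dose from that final count.

Could the insertion itself alter the vesicles? A 68 nm exosome has roughly 14,500 nm² of surface, or about 20,000 outer lipids, so 6,000 conjugates is a heavy input. Probably only some will insert, and size or composition may shift. To mimic targeting, though, that change would have to differ between arms. Both receive the same anchor, PEG, amino acid composition and input ratio on the same starting vesicles, so membrane effects are shared and the comparison still isolates peptide sequence.

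Dosing: randomize within sex and baseline ejection fraction, assigning four mice per exosome arm to each culture. Inject on days 0 and 14, with equal volumes for vehicle.

Measurement: make ejection fraction the primary endpoint, keeping anaesthesia, temperature and heart rate comparable. Quantify trichrome-positive area at matched ventricular levels, averaging to one value per mouse. Keep the codes sealed until measurements are final.

Analysis: model final ejection fraction by arm, adjusting for baseline and including culture as a block in the primary homing-versus-scrambled comparison. Report the difference with its confidence interval. Twelve per arm gives roughly 80% power for a difference of 1.2 standard deviations, so a small gain could be missed.

The most convincing pattern would be homing closest to wild type, scrambled next and vehicle worst, with the homing advantage running the same way across all three cultures.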